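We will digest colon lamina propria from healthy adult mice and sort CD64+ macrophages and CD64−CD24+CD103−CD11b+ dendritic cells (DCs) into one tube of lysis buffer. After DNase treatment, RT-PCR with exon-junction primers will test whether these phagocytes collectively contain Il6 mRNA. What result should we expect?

Genomic DNA is the usual worry, but DNase and junction primers address it.

The sort also takes markers as proof of identity, which misleads when other cells share them. In reprogrammed rat fat stromal cells, for instance, the oligodendrocyte marker O4 appears without full conversion. Here, about 30% of the DC gate is CD14+, mixing CD26+ DCs with CD26− macrophages, and only both stains resolve them. These CD64-negative macrophages are rich in Il6, for which DCs could get the credit.

That requires assigning the signal to a cell type, though. You pool both types, so a misnamed macrophage reaches the same tube and the answer stands. Expect a positive result.

1. Sort with the gates as drafted.
2. Run the PCR with routine no-template and no-reverse-transcriptase controls.
3. Report whether Il6 is detected in the pooled phagocytes.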